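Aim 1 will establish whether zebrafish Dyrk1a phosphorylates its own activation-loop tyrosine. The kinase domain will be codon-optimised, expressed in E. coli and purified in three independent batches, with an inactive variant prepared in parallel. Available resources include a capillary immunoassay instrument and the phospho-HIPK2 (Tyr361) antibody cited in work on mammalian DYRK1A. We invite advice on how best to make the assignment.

The aim names a single site, yet the two proposed proteins could differ at many. A comparison that changes many things at once cannot say which of them a readout follows. Independent batches will make such a difference more reproducible without making it any easier to locate.

In this design, the inactive variant will lack every autophosphorylated tyrosine. An antibody peak confined to wild type would therefore indicate tyrosine autophosphorylation, and you could declare the aim achieved on signal arising partly outside the loop. The mammalian citations offer no protection. This antibody also binds DYRK1A-Y321F made in bacteria, although that protein lacks the intended tyrosine, probably because it recognises other phosphotyrosines. Whether the fish enzyme behaves likewise is open, and conservation of the loop cannot decide it.

Please add a third construct, with phenylalanine replacing the loop tyrosine, to every batch. Screen candidate antibodies on the full set, together with a general phosphotyrosine antibody, and express signals per unit of recombinant protein above the inactive background. State the acceptance rule in advance: the substitution must abolish the candidate's signal while leaving autophosphorylation detectable elsewhere. Because the residue is the whole point of this aim, also budget for tandem mass spectrometry in case no antibody qualifies.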